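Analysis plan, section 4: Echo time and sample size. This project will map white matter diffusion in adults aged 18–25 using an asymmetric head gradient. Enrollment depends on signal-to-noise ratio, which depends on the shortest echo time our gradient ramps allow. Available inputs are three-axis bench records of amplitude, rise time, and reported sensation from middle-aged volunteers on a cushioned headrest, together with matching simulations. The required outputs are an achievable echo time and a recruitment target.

We will obtain left-right thresholds in the scanner before fixing either output. On this face-stimulating axis, true thresholds may be over a third lower than the bench suggests, despite reasonable agreement elsewhere. Older age raises them, as does lying footward, by something like 20 mT/m per centimeter. Our records could therefore promise ramps that participants cannot comfortably tolerate, leaving the project underpowered once we slow them.

We will test 20–30 adults aged 18–25 at several rise times, fully inserted in the study RF coil, with glabella offset taken from localizers. As evidence on position sensitivity is limited to one coil, we will also test 2 and 4 cm footward.

Retaining nonresponders, we will fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where P is the probability of sensation, τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset. The median is G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

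Echo time and enrollment will be calculated from waveforms kept below this curve at age 18 and deepest insertion, with a margin because half feel stimulation at G50.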